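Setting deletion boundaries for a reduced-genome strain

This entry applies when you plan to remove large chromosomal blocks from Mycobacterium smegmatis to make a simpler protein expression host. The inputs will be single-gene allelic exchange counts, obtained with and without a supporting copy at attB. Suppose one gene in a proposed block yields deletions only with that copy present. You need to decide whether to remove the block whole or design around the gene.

1. Leave the boundaries open for now. A deletion recovered only with a supporting copy can be viable without it, as is true of pdtaS, so these counts could make you split a block needlessly.
2. Verify the native deletion in the supported strain, because any other intact copy would defeat the test.
3. Introduce an empty attB vector with a different marker to displace the supporting copy. Separately, introduce an equal mass of that vector carrying the gene, to distinguish lethality from failed swapping.
4. Plate on the host's intended medium with only the incoming antibiotic, so that cells may lose the resident vector. Allow time for slow growers.
5. Screen for loss of the resident marker and check nulls by PCR and Southern blot, since new resistance alone does not prove replacement.
6. Compare verified swaps per microgram. Troubleshoot if both vectors fail, and sequence very rare nulls, which may carry suppressors.
7. Set the boundaries. If only the gene-carrying vector swaps in, design around the gene. If yields are similar and the null grows well enough for expression work, include the gene in the block to be removed.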